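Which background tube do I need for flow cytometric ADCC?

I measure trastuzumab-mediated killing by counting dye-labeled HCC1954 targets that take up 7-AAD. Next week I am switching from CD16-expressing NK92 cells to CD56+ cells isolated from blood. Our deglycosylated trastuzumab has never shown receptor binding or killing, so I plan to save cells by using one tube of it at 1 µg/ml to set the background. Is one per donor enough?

Set the background with effectors plus targets and no antibody, and subtract that percentage of dead targets within each donor. Primary cells respond to much weaker stimulation than NK92 cells, whichever instrument counts the deaths. Deglycosylated trastuzumab can act like a roughly 200-fold weaker antibody, giving around 40% of the parent's killing at your chosen dose. Subtracting that tube could shrink your plateau and make low doses negative.

Titrate it alongside the parent at identical concentrations, since the size of the effect may differ with your targets. Consider it inactive only where it matches the antibody-free tubes.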